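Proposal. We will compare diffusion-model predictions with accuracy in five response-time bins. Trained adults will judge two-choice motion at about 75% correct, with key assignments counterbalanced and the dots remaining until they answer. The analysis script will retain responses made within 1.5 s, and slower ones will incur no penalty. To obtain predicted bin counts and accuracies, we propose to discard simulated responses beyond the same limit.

Review. A preference for one hand could masquerade as a direction bias, but counterbalancing covers that. I looked harder at the handling of the 1.5 s limit as a simple cut. Where people can learn such a limit, they seem to lower their evidence requirement to meet it, leaving few omissions and near-chance final responses. The literature is divided, so anyone enforcing that deadline should test for this.

Here, though, participants have no deadline to learn. The dots wait for their answer, and the limit exists only in a script run afterwards, which cannot influence their choices. Truncation is exactly what happens to the data. Apply the same cut to the simulations and calculate the five bins as proposed.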